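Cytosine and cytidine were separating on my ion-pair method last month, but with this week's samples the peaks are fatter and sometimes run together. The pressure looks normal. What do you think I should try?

I'd first check what this week's samples are dissolved in, and try one in your starting mobile phase. Cytosine and cytidine are very polar and rely on the ion-pair reagent for retention, so a little extra methanol, acetonitrile or salt, or a different sample pH, can broaden them without affecting pressure.

For a quick diagnosis, inject a fresh mixed standard in mobile phase at last month's concentration and volume, then the same standard in this week's sample solvent. Run each two or three times, since the problem comes and goes. If only the second is bad, dry your samples and redissolve them in mobile phase, or dilute them five to tenfold with it if you have enough signal. Drying won't remove salts or nonvolatile acids, so those need dilution or pH adjustment. If both standards are good, suspect overload or matrix, and dilute the samples before adding a cleanup step.

If the standard in mobile phase is also bad, remake the eluent, especially if retention times have moved. Check the reagent's identity and concentration, and measure the pH before adding organic solvent. Both compounds have pKa values between about 4 and 4.6, so small errors in that region change the separation considerably. With an alkyl sulfonate, pH 2.5 to 3 keeps both protonated and is usually more robust.

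Then give the column at least 50 column volumes at a fixed temperature, roughly 80 minutes at 1 mL/min for a 150 × 4.6 mm, and continue until retention is steady. Ion-pair columns recover slowly from washing, so ask whether anyone has flushed or borrowed yours.

Should the peaks still be broad, inject uracil or another neutral marker. If that is broad too, check the fittings and replace the guard, then try a new column. Once it's working, dedicate the column to this method and write the sample solvent into the procedure.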